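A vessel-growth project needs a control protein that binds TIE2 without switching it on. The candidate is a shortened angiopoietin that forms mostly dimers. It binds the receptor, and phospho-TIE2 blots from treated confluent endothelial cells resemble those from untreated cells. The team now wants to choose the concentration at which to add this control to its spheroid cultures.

The control must first be shown to be silent. Let responsive junctional receptor supply a fraction f of baseline phosphorylation and rise k-fold. Lysis adds the unchanged remainder, giving (1 − f) + fk = 1 + f(k − 1). For f = 0.05 and k = 5, that is an easily missed 1.2-fold.

Measuring only junctions raises f, and dividing by total receptor corrects for recruitment. Therefore, co-stain confluent cells after one hour of treatment, outline junctions without viewing phosphorylation, and calculate background-subtracted phospho-TIE2/total TIE2. Any dose reproducibly exceeding vehicle across three independent experiments cannot serve as a negative control.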